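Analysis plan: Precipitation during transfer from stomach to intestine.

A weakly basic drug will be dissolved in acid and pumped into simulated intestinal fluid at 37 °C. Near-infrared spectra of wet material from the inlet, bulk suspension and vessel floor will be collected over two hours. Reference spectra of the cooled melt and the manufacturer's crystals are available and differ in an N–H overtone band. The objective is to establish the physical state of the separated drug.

An unmeasured polymorph can absorb at the same position as amorphous drug and retain the shape of its parent droplets. Agreement with the melt band will therefore count only against the manufacturer's form. At each location and sampling time, we will immediately test wet material for order by polarized microscopy, rotating the stage and resolving doubtful samples by X-ray diffraction. A sample will be classed as amorphous only if no order is detected and its whole usable spectrum matches the melt. Samples lacking either check will remain unassigned.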